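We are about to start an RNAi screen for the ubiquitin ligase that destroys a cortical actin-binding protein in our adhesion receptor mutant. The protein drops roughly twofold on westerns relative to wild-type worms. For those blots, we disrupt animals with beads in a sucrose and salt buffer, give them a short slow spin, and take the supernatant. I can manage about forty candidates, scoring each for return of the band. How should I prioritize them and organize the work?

The natural first move is to try a proteasome inhibitor and rank ligases by tissue expression. Both assume that protein has disappeared, which your blots have not yet shown. In detergent-free homogenates, even 1,000 rpm can pellet a large, genotype-dependent share of a cortical protein. Your whole twofold drop could be in the discarded material, and a screen could then find genes that merely alter sedimentation.

Settle this before ordering clones.

1. Measure abundance in uncleared animals. For each strain, boil about 100 adults in 60 µl of SDS-containing lysis and sample buffer, and load about 25 worms' worth. This result decides whether there is any loss to explain.
2. Disrupt matched worms your usual way and check that breakage is comparable. Reserve some input, then spin immediately and record the g-force.
3. Bring each pellet to the same volume as its supernatant. Boil both in sample buffer and load equal volumes, since equal protein masses would misrepresent the split.
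4. Verify that the two signals, P and S, sum to about the equivalent input, and calculate the pelleted share, p = P/(P + S).
5. Compare mutant with control. Provided the loading control partitions alike, you should find that supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).
6. Repeat with independently grown worms. How strongly your protein shifts cannot be predicted from other proteins or related mutants.

If the total is lower, check transcription and turnover, and proceed with the screen if degradation is implicated. Score candidates in uncleared lysates, because knockdowns may change p too.

If the total is undiminished and p is higher, set the screen aside and study localization. Use faster successive spins with compartment markers to resolve smaller membranes, and image against a membrane marker, because pellets also collect aggregates.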